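When deleting Bmal1 from mouse CRH neurons with Crh-IRES-Cre, the usual single copy of Cre can be too little. In male Bmal1(fl/fl) mice, one copy leaves BMAL1 protein in paraventricular (PVN) CRH neurons and, on limited evidence, leaves corticosterone rhythms normal. Two copies remove the protein, roughly halve the rhythm's amplitude in constant darkness, and scatter its daily peaks. A normal rhythm with one copy therefore doesn't show that the gene is dispensable. Results differ between labs, so check your own colony.

Why one copy falls short is unknown, and it may still delete in some cells. It does switch on viral reporters in these neurons, so a working reporter is no proof of deletion.

**Stain before expanding the colony.** Genotype both the wild-type and knock-in Crh alleles. Co-stain CRH and BMAL1 in floxed mice with zero, one and two Cre copies, and compare how many CRH neurons retain BMAL1. Colchicine in the lateral ventricles (1 µl per side at 1 µg/µl), 24 hours before perfusion, works for revealing CRH cell bodies. BMAL1 levels cycle, so perfuse all mice at the same circadian time; subjective midday (CT 6) works. Confirm that BMAL1 remains in neighboring cells and the suprachiasmatic nucleus.

**Control for the homozygous knock-in.** Raise Crh(Cre/Cre) mice without floxed Bmal1. Their CRH neuron counts match those of one-copy mice. Their corticosterone rhythms and locomotion appear normal, but that rests on very little, so include enough to judge for yourself. Pool control genotypes only if all retain BMAL1 and have similar rhythms.

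**Measure in constant darkness.** Without BMAL1, these neurons lose their calcium rhythm in darkness but keep one in a light cycle. Whether light also hides the hormone defect isn't established. A workable schedule is at least a week of cage habituation in a light cycle, 24 hours of darkness, then fecal collection every four hours for three days. Find each mouse's daily amplitude and peak time, because group averages confuse scattered peaks with flat rhythms.

**Know the limits.** These effects hold in C57BL/6JN males. They aren't established for females or other driver and floxed allele pairs, so stain those too. Loss of the PVN clock is a possible explanation for the hormone defect, but CRH cells elsewhere also lose BMAL1, and a contribution from the homozygous knock-in isn't excluded.

If one copy deletes well in your mice, stay heterozygous. If only two do, use Crh(Cre/Cre); Bmal1(fl/fl) knockouts with homozygous Cre-only controls. If neither does, or those controls are abnormal, change the deletion strategy.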